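A histologist would naturally assume that flushing blood from a mouse brain removes only background. Yet in cerebral malaria, flushed sections show little clotting when live imaging already reveals moving clots. Probably the loose ones leave with the blood.

A geneticist feels equally safe dropping sites that weren't read in every genome. But variable sites are the likeliest to fail, so real diversity disappears with them. Each cleanup takes away a particular kind of target.

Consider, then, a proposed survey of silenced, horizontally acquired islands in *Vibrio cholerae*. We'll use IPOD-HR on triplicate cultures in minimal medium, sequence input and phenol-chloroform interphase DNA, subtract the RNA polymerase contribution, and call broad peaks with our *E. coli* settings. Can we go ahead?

Keeping the interphase is our flush and our filter. Bound DNA that settles elsewhere shares the fate of those clots and variable sites, and we'd mistake it for protein-free DNA. Fortunately, its absence leaves a measurable dip against input.

And although H-NS domains score positive in *E. coli*, AT-rich islands overlapping H-NS binding in *V. cholerae* often score negative, probably owing to how they partition. Our peaks would mostly give us another class, richer in GC and metabolic genes.

So amend the analysis first. Run the caller twice, once on scores multiplied by −1 with fresh thresholds, and keep both lists. Demand low transcription and replicate agreement. Because polymerase subtraction can create dips, accept only negative domains that are present before it.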